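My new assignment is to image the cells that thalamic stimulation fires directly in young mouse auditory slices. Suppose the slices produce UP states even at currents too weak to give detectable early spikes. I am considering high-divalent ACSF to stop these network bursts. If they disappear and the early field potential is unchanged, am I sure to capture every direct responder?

No. I do need suppression, since without it strong stimulation mostly shows me cells recruited by bursts, and weak stimulation risks losing the direct ones. But the field potential only tells me that synaptic input survives. Suppression can still keep a cell from spiking, perhaps in some cell types more than others.

I will use a current that consistently evokes UP states in normal ACSF but none in high divalents, and follow a few direct responders on-cell through wash-in to look for dropout. I will describe the resulting map as a possibly biased subset.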